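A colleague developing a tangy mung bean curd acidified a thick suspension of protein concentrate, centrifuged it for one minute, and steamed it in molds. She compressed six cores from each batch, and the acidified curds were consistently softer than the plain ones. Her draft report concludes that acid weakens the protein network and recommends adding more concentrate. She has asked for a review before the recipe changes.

The natural first move is to add protein, but the softness may come from holes. Acid can weakly gel the cold suspension so that it holds air through a short spin, and steaming then merges the bubbles into voids. She should photograph cut faces of both curds and measure their storage modulus at 1 rad/s within the linear strain range. A steady modulus with larger voids suggests defects, although coarse aggregation could contribute. A lower modulus without voids would support her conclusion that the network is weaker.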